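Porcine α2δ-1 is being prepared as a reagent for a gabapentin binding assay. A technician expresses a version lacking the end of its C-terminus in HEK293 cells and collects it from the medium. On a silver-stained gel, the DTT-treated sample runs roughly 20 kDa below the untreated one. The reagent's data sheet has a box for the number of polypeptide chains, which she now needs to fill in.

**1. Does the gel justify writing "two"?**

No. Soluble, truncated α2δ-1 can speed up this much on reduction without losing δ. Neither the direction nor the size of the movement proves cleavage.

**2. What should she measure?**

She should blot both samples with anti-δ and compare their intact masses by mass spectrometry. Uncleaved protein retains δ in its reduced main band and keeps its mass. Cleaved protein loses both the signal and δ's mass.

**3. What can she write meanwhile?**

She can write, "This is probably mostly one chain, pending direct testing."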